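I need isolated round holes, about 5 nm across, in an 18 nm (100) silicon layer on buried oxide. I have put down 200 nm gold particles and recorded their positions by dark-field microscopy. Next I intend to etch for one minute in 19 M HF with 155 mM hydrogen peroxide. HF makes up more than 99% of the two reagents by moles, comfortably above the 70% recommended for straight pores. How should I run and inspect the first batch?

Lower the peroxide to about 20 mM before you etch anything. The 70% guideline comes from bulk silicon. On your film, 155 mM can drive the gold sideways, cutting slits under 10 nm wide and up to micrometers long. The likely cause is that oxide stops downward progress while abundant oxidant sustains lateral etching.

1. Freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume, which keeps HF near 19 M. Small skin exposures can be fatal, so follow full HF precautions.
2. Protect any exposed backside oxide, apply 10–20 µL to a test chip, and etch for about 60 seconds.
3. Search SEM fields several micrometers wide for slits before zooming in. If you find any, halve the peroxide at unchanged HF and repeat.
4. Look for circular oxide undercuts, typically 200–300 nm across, by differential interference contrast microscopy. These mark round through-pores.
5. Measure the openings by TEM, expecting about 4–5 nm.

Support for this peroxide setting is qualitative and limited to one HF level, so let the test chip decide.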